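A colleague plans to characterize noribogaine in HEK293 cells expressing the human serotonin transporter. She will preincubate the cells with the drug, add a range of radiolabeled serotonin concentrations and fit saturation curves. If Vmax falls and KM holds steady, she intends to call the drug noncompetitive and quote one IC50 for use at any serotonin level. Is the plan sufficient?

The last step needs its own experiment. Noribogaine can leave KM apparently untouched while its IC50 drops about threefold from low to high serotonin, when the high concentration is also present during preincubation. Her saturation curves, which lack that exposure, would miss the shift.

She should add four inhibition curves. Assuming a KM near 2 µM, these use 0.1 and 10 µM serotonin, each with and without serotonin in a 10-minute preincubation. Time in noribogaine must be equal throughout, and the saturation assays should get matching preincubations. Fitting the competitive and uncompetitive constants then gives a predicted KM to compare with her confidence interval, which shows whether a drop was detectable.

If IC50 falls at high serotonin under both schedules, she should report an uncompetitive component. If it falls only with serotonin preincubation, she should report dependence on prior exposure. She should write "noncompetitive," for this substrate range, only if IC50 stays constant under both with tight intervals.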